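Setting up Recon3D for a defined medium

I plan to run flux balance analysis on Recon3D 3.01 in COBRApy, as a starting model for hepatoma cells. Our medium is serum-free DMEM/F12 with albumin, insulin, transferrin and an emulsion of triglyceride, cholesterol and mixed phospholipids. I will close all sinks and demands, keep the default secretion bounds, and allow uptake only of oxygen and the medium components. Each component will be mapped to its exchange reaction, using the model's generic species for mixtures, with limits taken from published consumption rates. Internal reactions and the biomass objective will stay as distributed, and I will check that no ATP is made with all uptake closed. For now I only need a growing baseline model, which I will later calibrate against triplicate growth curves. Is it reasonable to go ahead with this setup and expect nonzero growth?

Biomass flux is zero if even one required precursor is unreachable, so what matters is whether closing the sinks cuts off anything your medium cannot replace. DMEM/F12 covers glucose, essential amino acids, vitamins, choline, inositol and salts. With oxygen available and secretion open, I would not expect trouble with protein, nucleotides or energy.

Lipids are the likelier obstacle. Real triglycerides and phospholipids contain many different acyl chains, which Recon3D's generic lipids represent with placeholder groups. Those pools are not always well connected to named fatty acids, so a model given only glucose and linoleate can fail to make biomass lipids once its sinks are shut. Your setup largely avoids this because you are importing the generic species themselves. They bring in the placeholder chains in the form that lipid synthesis uses, and cholesterol is supplied directly.

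Something could still get lost in translating the emulsion into exchanges. Mixed phospholipids correspond to several generic species, one per head group. If they became phosphatidylcholine alone, the other classes, including phosphatidylglycerol and the cardiolipin made from it, would depend wholly on internal routes. Mapping each component as you describe should cover this, provided each class counts as a component.

Albumin, insulin and transferrin should not determine feasibility, since their carrier and signalling roles are mostly outside the model. Degrading them could provide extra amino acids, but realistic uptake limits keep that small. Closing the sinks removes the main artificial sources of material, and your ATP test addresses free energy. The placeholder chains do make lipid carbon yields approximate, which matters for calibration but hardly for whether growth is possible.

So yes, go ahead. I think nonzero growth is likely, though only the solve will confirm it. When you load the file, print the objective, because Recon3D includes both growth and maintenance biomass reactions, and some distributions select maintenance by default. You want the full growth reaction, including DNA precursors, for comparison with your curves.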